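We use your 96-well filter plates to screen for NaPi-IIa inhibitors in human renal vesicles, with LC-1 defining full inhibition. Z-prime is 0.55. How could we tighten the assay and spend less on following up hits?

First, define full inhibition with a selective NaPi-IIa inhibitor such as BAY-767, titrated to check for a plateau. LC-1 also blocks NaPi-IIb and NaPi-IIc, which may supply a quarter to half of your window, so selective hits look partial and broad inhibitors rank highest.

A Z-prime of 0.55 is fit for screening, but recheck it with the narrower window. To tighten the assay, run one plate of alternating vehicle and BAY-767 columns. Drift suggests uneven timing, while patches suggest uneven vacuum. Match start and stop intervals, prewet the filters, and use three or four rapid, ice-cold washes. If wells drain slowly, load less protein.

The larger saving is in hit triage. Retest hits in triplicate at the screening concentration, then counterscreen against sodium-dependent glucose uptake to remove compounds that damage vesicles or collapse the gradient. Buy fresh powder and run dose responses only for survivors, leaving NaPi-IIb/c and PiT selectivity until last.

Pooled, single-use vesicle aliquots and 8 wells of each control per plate will help keep hit thresholds consistent between days. Keep some LC-1 wells to track each pool's NaPi-IIb/c share.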